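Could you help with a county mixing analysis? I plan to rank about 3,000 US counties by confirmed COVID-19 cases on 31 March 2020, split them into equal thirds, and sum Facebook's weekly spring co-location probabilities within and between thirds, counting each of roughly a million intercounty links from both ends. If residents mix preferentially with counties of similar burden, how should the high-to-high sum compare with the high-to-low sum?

Let's imagine that we report preferential mixing, our totals all check out, and we are still wrong. Which step could have manufactured the pattern?

We might first suspect the grouping and counting, since a high-to-high link enters its sum twice. So let's draw the three-by-three table. With 1,000 counties per third, the high-to-high cell has 1,000 × 999 possible ordered pairs, and the high-to-low cell has 1,000 × 1,000. Counting from both ends makes those cells comparable, provided we keep low-to-high in its own cell. If we assigned counties at random, their expected sums would differ by only 0.1%, however clustered the network was. Heavy links between neighbors add noise, but there are thousands of them, so chance is unlikely to create a large gap. The very large within-county probabilities could inflate the diagonal, but we are using only intercounty links.

Next we can ask what our ranking captures. Raw cases on 31 March largely track population, testing and location. High counties cluster around cities, while low counties tend to be rural and border one another. That could explain much of any excess, so we couldn't say that burden causes the mixing. However, neighbors with similar burdens who mix heavily are still a real instance of the pattern we are asking about.

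So, if residents mix preferentially with counties of similar burden, we should find the high-to-high sum clearly larger than the high-to-low sum, against a ratio of about one if burden were unrelated to the network. Splitting into equal thirds and counting from both ends won't create that excess, and we can use the comparison as planned to describe who mixes with whom.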